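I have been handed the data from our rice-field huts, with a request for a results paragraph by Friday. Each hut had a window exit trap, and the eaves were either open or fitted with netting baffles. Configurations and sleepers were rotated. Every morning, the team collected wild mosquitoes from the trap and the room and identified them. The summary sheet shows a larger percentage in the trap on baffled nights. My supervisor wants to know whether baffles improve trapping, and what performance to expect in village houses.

My first thought is that baffles send would-be escapees into the trap. But the percentage is T/(T+R), with T the trap count and R the room count. It can climb about 20 points with a flat or lower catch if fewer mosquitoes are in the room, and baffles may hinder entry. I need the counts before I offer any mechanism.

1. I will tabulate T, R and T+R per hut-night for each configuration, keeping anophelines and culicines apart.
2. I will estimate the baffled-to-open ratio for each count, with confidence intervals, allowing for hut, sleeper and date. The ratio for T matters most, because it answers whether the trap caught more.
3. I will divide the trap ratio by the room ratio. With pooled counts, this equals the share's odds ratio, so I can see which count drove the change.
4. I will choose my wording last. If T is similar or lower and R falls, I will write that the share rose because fewer were found in the room, with no demonstrated increase in capture. A lower total despite blocked exits would suggest restricted entry, which I can only call possible because we did not measure it. If T rises and the total holds or grows, diversion is plausible.

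Neither our rotation nor a small P value for the share separates these explanations. Any percentage calculated against control huts needs the same check, since baffling the controls changes that denominator too.

For village performance, I will quote the configuration most like local houses and note that uncounted escapees are excluded.

The evidence for this concern is thin and other labs' results are mixed, so it may not hold here. I will check both mosquito groups in our own data, remembering that a wide interval leaves room for a real gain.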